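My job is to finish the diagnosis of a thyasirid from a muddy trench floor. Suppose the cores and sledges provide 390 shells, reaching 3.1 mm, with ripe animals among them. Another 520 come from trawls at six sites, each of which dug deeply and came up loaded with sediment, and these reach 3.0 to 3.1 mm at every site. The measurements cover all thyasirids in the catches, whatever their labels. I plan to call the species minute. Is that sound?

A list of shell lengths comes from whichever animals the gear picks up and the sorters keep. Its upper end can therefore reflect either the species or the collecting. With trench thyasirids, trouble arises when everything comes from cores and sledges, which can gather plenty of small shells and leave out larger, differently shaped ones. Ripeness would be no reassurance then, as a mature bivalve may still be growing.

My material goes well beyond that. The trawls dug deep and lifted large volumes at six sites, and they supply many specimens that stop at the same length as the rest. Every thyasirid was measured, so no large form is sitting in a jar under a relative's name. This is the evidence on which a species is properly called minute, and I have no reason to ask for deeper sieving or further hauls.

The plan is sound. I'll list the gear and sieved depth, give the size of ripe animals in its own sentence, and begin the diagnosis "Shell minute, to 3.1 mm."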